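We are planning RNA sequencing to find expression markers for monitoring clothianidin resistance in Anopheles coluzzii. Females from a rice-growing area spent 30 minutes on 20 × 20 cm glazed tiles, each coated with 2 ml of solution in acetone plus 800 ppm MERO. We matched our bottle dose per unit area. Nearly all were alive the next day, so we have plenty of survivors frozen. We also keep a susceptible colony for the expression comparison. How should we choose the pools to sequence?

Hold the sequencing, because you have not yet shown that these survivors are resistant. Your susceptible colony would probably survive those tiles too. Area matching suits insecticides dissolved in acetone alone, whereas compounds requiring MERO can be some 10–200 times less active on tiles. Your comparison could yield ordinary differences between field and colony mosquitoes, mislabelled as resistance markers.

Establish the phenotype in this order.

1. Decide on the diluent. Clothianidin responds much more sharply to MERO on tiles than in bottles, and 800 ppm is likely to deliver it poorly. Move to 2000 ppm, provided your species survives MERO-only controls, and use that throughout. This change alone is unlikely to rescue the bottle dose.

2. Work out the deposit as concentration × volume ÷ area. Your 2 ml over 0.04 m² gives 50 mg/m² for every 1 mg/ml.

3. Run the colony on eight fivefold dilutions starting at 10 mg/ml, covering 500 down to roughly 0.006 mg/m². Use an hour's drying, your 30-minute exposure and a 24-hour reading. The midpoint might lie around 1 mg/m², against tens of mg/m² with your present diluent. Those expectations have a narrow basis in a different species, so keep the full range.

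4. Insert extra doses along the steep section, and make sure independently prepared batches all approach 100% mortality.

5. Estimate the dose that kills 99.9% and double it for a provisional screening dose. Dividing by 50 gives the mg/ml to prepare. Lock the MERO level, volume and schedule.

6. Test fresh field females beside the colony, on both tiles and standard bottles. If colony females survive, troubleshoot the assay. Applying insecticide directly to the insects will help reveal whether the surface is responsible.

Build your pools from survivors of runs in which the reference mosquitoes died, and call them resistant only if standard assays agree, since tiles have no validated threshold.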